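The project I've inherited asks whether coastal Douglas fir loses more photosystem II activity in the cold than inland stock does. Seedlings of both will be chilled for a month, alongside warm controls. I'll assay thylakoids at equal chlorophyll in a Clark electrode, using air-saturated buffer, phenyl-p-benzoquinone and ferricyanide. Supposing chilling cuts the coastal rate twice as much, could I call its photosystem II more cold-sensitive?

Paler coastal needles would be most people's first concern, but equal chlorophyll loading stops me from simply putting less pigment in the chamber.

What bothers me is assigning a change in a net signal to just one of its terms. Less of a product appears when less is made, but also when more is destroyed. If treatment can affect both, two groups can differ while their production stays identical.

Here the second term would be oxygen uptake in the light. Scots pine thylakoids have it, acceptors notwithstanding, and it is stronger in the cold, bright conditions of early spring. For Douglas fir that's only a suspicion. Still, if coastal seedlings induce more uptake, I'd blame their photosystem II unfairly, and if inland ones do, I'd underestimate the real gap. The supposed result would show only a greater fall in net oxygen release.

Pine comparisons need the oxygen removed first, so I'll test that on all four groups. I'll pass nitrogen through the buffer until the signal is zero, add the sample in darkness, and continue for the 8–10 seconds or so needed to reach zero again. After stopping the gas and sealing without bubbles, I'll illuminate for 60 seconds and fit the early linear stretch. Lower traces from matched aliquots in air would indicate interference. I'll claim greater sensitivity only if the coastal decline is still larger in the purged runs.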